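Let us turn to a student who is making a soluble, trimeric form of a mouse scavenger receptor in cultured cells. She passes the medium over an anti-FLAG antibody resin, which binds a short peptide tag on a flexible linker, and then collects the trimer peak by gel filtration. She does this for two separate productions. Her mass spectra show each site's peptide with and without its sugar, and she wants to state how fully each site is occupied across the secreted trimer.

Can she use these spectra? Remember when antibody purification misleads us. If binding depends on conformation or on a glycan, the captured molecules can show occupancy around 20 percentage points or more too high, even at distant sites. Now look at what her antibody recognizes. It binds an exposed peptide tag, regardless of how the receptor is folded or glycosylated. She has therefore already performed tag capture followed by size exclusion. She should calculate glycosylated signal over total signal at each site and report it for secreted trimer, just as she intended.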